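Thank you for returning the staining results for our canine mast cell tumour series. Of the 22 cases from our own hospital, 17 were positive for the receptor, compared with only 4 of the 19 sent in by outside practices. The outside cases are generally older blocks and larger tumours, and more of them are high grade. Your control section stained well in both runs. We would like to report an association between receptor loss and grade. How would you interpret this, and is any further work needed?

I would not report the association yet, because grade is confounded with the source of the blocks. The difference between 77% positive in your cases and 21% in outside cases could readily reflect fixation or storage. Large tumours fix slowly in the centre, and submitted samples may spend days in formalin. The control shows that the staining runs worked, but says nothing about antigen preservation in each case.

First, check the negative sections for internal positive controls. If the receptor is KIT, normal mast cells away from the tumour and epidermal melanocytes are useful. Where these are also negative, score the case as uninterpretable. Staining confined to the tumour edge suggests poor fixation.

Next, restain the negatives and a few positives in one run, using freshly cut sections from well-fixed areas and optimised retrieval. Add a fixation-sensitive marker such as Ki-67, and if possible include old, low-grade outside cases, since negativity in those would point to handling.

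Then compare staining with grade within each source, scored blind, starting with your own 22 cases. A trend there would support your interpretation, although five negatives can only be suggestive. If it disappears, or too few cases remain, you will need more consistently fixed high-grade tumours.

For KIT, also score the pattern, because aggressive behaviour is usually associated with a shift from membranous to cytoplasmic staining, and complete loss is unusual.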